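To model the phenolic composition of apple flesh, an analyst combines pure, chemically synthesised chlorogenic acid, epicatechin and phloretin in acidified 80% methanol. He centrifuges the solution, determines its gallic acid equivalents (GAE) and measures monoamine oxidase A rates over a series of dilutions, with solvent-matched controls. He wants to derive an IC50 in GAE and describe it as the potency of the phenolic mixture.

A hasty IC50 would overcredit phenolics if another inhibitor were being diluted along with them. That can happen with real apple flesh, whose clarified acidified-methanol extracts retain thaumatin-like protein. It gives a Coomassie band near 33 kDa, and its fraction inhibits monoamine oxidase A.

To see the consequence, let r be the moles of protein per mole of GAE. Dilution preserves this ratio, so a well at phenolic concentration C contains protein at rC. At half inhibition, the protein concentration is r × crude IC50. If the effects add, then:

Protein share ≈ r × crude IC50 ÷ protein IC50.

Because additivity can fail, a fruit extract requires a gel, physical separation and assays of the fractions.

This solution, however, was assembled from synthetic compounds and never contained fruit tissue. Thus r is zero, the protein share is zero, and there is nothing to separate. The analyst should normalise his rates to the solvent controls, fit activity against log GAE concentration, and report the concentration giving half inhibition as the mixture's IC50.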